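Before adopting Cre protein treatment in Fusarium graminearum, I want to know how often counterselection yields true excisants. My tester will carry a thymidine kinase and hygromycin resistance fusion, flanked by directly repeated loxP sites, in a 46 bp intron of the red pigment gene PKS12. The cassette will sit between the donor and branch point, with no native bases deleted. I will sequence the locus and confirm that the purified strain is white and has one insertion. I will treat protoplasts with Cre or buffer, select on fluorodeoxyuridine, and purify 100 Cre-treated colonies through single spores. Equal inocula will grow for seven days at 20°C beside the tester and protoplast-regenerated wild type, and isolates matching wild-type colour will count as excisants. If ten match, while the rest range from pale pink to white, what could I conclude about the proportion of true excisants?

Fluorodeoxyuridine selects for loss of thymidine kinase activity, which can come from mutation or silencing as well as excision, so I do need a second way to classify the survivors. Colour should reject most of those escapes, because a cassette with a dead kinase still interrupts PKS12. Wild-type contamination is unlikely in a purified white tester, and single-spore isolation deals with mixed nuclei. Pigment also varies with growth conditions and perhaps with protoplasting, but equal inocula and a regenerated wild type grown alongside make those effects small. The ten matching isolates are very probably excisants.

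Would every excisant match, though? Cre leaves one 34 bp loxP site behind, so even with no additional linker, a perfect excision turns my 46 bp intron into an 80 bp one. The wild type has never carried that sequence. Keeping all the native bases preserves the donor, branch point and acceptor, but the distance from donor to branch point grows considerably, and the inverted repeats of loxP can fold into a hairpin in the RNA. Fungal introns of 80 bp can splice perfectly well, yet nothing I have checked shows that this one will. Retaining it would shift the reading frame.

If splicing is only partly efficient, correct excisants will make less synthase and may be pink or even white, though some labs find such impairment from intronic scars and others do not. The ten red isolates suggest that the scar can permit full colour, but they might be the upper end of a variable range, and I have not seen their sequences. The pink isolates are particularly suspicious, since a mutation in the kinase gives no obvious reason for pigment to return. My scoring could thus reject most of the real successes and lead me to abandon a method that works.

I would read ten per cent as an approximate lower bound, subject to sampling error, with the true proportion possibly far higher. To obtain that proportion, I would amplify across the locus in all 100 isolates and sequence representative excision-sized products from each colour class.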